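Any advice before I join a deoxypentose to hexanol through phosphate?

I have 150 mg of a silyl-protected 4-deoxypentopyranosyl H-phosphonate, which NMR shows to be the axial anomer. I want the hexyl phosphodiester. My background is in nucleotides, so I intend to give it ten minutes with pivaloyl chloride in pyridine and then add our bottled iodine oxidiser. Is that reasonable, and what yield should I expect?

Your phosphorus group sits on the anomeric position of a reactive sugar, so activation makes it a good leaving group. Pyridine can replace it, making an N-glycosyl pyridinium salt a major by-product.

Couple in dry 2,6-lutidine, which is hindered, using 4–5 equivalents of hexanol and 4.5 of pivaloyl chloride. Give it about a day at room temperature, stopping when ³¹P NMR shows completion. Keep pyridine out of the oxidiser too: use 1.5 equivalents of iodine in 50:1 lutidine/water (0 °C, one hour). Expect around 40%, but precedent is narrow, so try a small portion first.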